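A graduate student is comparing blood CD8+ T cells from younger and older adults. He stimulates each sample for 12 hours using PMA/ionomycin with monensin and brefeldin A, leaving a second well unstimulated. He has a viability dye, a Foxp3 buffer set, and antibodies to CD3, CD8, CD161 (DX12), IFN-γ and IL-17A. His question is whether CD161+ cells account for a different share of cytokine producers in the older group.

**1. When should he add anti-CD161, and why?**

He should add it once the cells are permeabilized. Stimulated cells lose surface CD161, seemingly by taking it inside, so the customary surface step would understate the share in both age groups. DX12 recognizes CD161 after fixation and recovers at least some of the missing signal.

**2. How does he obtain the share?**

He stains for viability, CD3 and CD8, then fixes, permeabilizes and blocks Fc receptors. DX12 and the cytokine antibodies go in together, in permeabilization buffer, for 30 minutes at 4°C. After two washes in that buffer, he acquires and gates using permeabilized fluorescence-minus-one controls. For each cytokine, the share equals CD161+ CD8+ producers divided by total CD8+ producers.

**3. Does this identify exactly the cells that were CD161+ before activation?**

No, that would require sorting before stimulation. The stain measures surface and intracellular protein, possibly including new protein trapped by the inhibitors, and evidence on recovery is sparse. He should calculate stimulated/unstimulated CD161+ frequency under both staining orders in a few donors, expecting a value nearer one after permeabilization.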